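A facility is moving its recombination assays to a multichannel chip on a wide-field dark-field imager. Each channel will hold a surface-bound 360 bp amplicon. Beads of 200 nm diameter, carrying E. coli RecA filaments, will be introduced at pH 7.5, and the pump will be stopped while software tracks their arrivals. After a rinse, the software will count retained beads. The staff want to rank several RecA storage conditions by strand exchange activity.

A quick reading of this chip could condemn every RecA sample as inactive. With the pump off, it is a force-free tethered particle assay, in which short, fully paired targets almost never exchange at pH 7.5.

To see what must change, follow a bead. It must linger beyond 200 ms to register as an encounter, resist rinsing to become a stable tether, and match the Brownian motion of a full-duplex standard to qualify as product. Hence

products = fields × encounters per field × stable fraction × product fraction.

A wider image supplies more encounters but cannot rescue a stable fraction near zero. Single-stranded target ends lift that fraction to around 10–20%, so rebuild the DNA first.

Design a 5′-anchored strand that fully complements the invader, and cover only its middle with the outgoing strand, leaving 35–40 nucleotides free on either side. Make each of the three strands by its own PCR, with nested primers for the outgoing one. Mark unwanted strands with 5′-phosphorylated primers and remove them with lambda exonuclease. Gel-purify both before and after annealing the target, because uncovered anchor strands can mimic success. Couple beads to the invader's 5′ end and assemble filaments at pH 7.5 in 2 µM RecA and 2 mM ATP with regeneration.

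Rearranging the equation with starting values for 15-minute movies gives fields = desired products / (encounters per field × 0.15 × 0.65). Rank samples by stable tethers per encounter, which does not measure target conversion.

Reserve channels for ADP, heterologous DNA and no RecA, where retention should be only a few percent or less. In another, place beads on the outgoing strand. Expect about two thirds to leave within two hours, far more than in controls.

Support for these yields is limited to short linear targets, and the tails are not optimized, so replace the starting values with your own pilot measurements. Tails may also allow initiation by annealing. If that matters, keep blunt ends, work at pH 6.5 and gather threefold more encounters.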